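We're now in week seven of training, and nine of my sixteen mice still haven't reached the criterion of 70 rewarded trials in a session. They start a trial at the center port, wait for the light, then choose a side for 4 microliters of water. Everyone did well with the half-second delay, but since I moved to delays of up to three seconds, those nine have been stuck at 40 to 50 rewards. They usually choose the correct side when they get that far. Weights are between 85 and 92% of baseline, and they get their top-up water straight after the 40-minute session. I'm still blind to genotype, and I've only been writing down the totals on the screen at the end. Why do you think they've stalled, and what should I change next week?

My best bet is that the nine are leaving the center port before the light. They stalled when the delay grew and still choose correctly, so waiting is probably the problem, and reward totals hide aborted trials.

Before changing anything, watch a few mice and save the event times for one session. Count trials started and plot the fraction completed against delay. Many starts with failures at long delays mean the jump was too big. Few starts, or fading late in the session, suggest low motivation. Very brief beam breaks while the mouse stays put call for a sensor check and a grace period of about 100 ms.

If they are leaving early, return to half a second and raise each mouse's maximum delay by about 0.25 seconds whenever it completes 75% of a 30-trial block. Keep some short delays mixed in, and give aborts a two-second timeout without water.

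If they are starting too few trials, move the top-up to an hour after the session, keeping the daily amount the same, so they can't just wait for free water. I wouldn't restrict further at those weights.

If a week brings no progress, try a 1 microliter center reward for completed holds, then fade it out. Apply the same rules to all sixteen, stay blind, and record sessions to criterion, since difficulty waiting could be your phenotype.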